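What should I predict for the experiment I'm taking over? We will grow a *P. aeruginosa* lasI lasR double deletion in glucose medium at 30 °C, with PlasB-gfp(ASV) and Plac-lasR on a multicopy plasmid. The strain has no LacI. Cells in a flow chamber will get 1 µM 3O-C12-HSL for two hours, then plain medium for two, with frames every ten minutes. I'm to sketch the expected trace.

My first sketch would be a quick climb to maximum and a quick fall. Every part of that shape, though, comes from what the components are reputed to do. A promoter called constitutive and a protein called unstable earned those descriptions in particular cells, and another cell may transcribe or digest them quite differently.

The climb requires receptor made from the plasmid alone, and the fall requires prompt removal of tagged GFP. If the first fails, I get a flat line and might call the cells insensitive. If the second fails, brightness outlasts the pulse and I might call that signalling memory.

A flat line is a real possibility. Even without LacI, Plac-lasR can deliver no detectable activity in this organism, probably for lack of expression. Where cells do respond, GFP(ASV) can have a half-life of roughly six hours. The evidence is narrow and other labs' results vary, so I'll hold the sketch until I've checked.

First I'll run the double deletion beside ΔlasI, with solvent or 1 µM for six hours, and adopt the lasR-intact host unless the plasmid proves sufficient. Then I'll fit an exponential decay plus background to induced cells in buffer without nutrients or signal. I'll allow at least six hours for induction and follow washout overnight. Before labelling any height "maximum", I'll cover 1 nM to at least 10 µM in log steps, find the plateau, and sample densely near the half-maximal dose.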